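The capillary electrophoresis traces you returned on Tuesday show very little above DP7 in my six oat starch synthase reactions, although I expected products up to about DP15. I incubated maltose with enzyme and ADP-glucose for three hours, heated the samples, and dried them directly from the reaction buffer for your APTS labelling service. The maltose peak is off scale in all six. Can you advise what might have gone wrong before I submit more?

The likeliest explanation is too much maltose relative to the glucose transferred, which both keeps products short and makes rare long ones hard to detect. The off-scale peak suggests that labelling and injection worked at least partly. I would consider these causes in order:

1. The chains may really be short. Many starch synthases release their product after each addition, so excess maltose spreads the glucose over many chains. Maltose is also a poor primer. Try 0.5 mM maltohexaose or maltoheptaose with 5 to 10 mM ADP-glucose, sampling at 30 minutes, three hours and overnight.

2. Maltose and buffer may have suppressed the signal. Maltose competes for APTS, while drying concentrates salts and any Tris or glycerol, which can impair labelling. Clean up on graphitized carbon, wash with water, elute with about 40% acetonitrile, and dry only about 5 nmol of total reducing sugar.

3. The enzyme may have stalled through instability or ADP inhibition. If the ladder stops growing early, add fresh enzyme, with 0.1 mg/mL BSA to stabilize it and alkaline phosphatase to remove ADP.

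Before repeating all six, ask us to reinject one labelled sample at a higher load, letting maltose saturate. If peaks appear beyond DP7, sensitivity is part of the problem. Then send a maltodextrin ladder dried from water, the same ladder dried from your reaction mixture without enzyme, and one reaction split into cleaned and untreated halves. A weakened ladder in the mixture points to sample preparation. If both ladders look alike and the cleaned reaction still ends at DP7, change the reaction conditions. Precipitation on heating is unlikely for chains this short.

Please include your buffer recipe and substrate concentrations, and keep half of each sample frozen. Request a diluted injection too, so that maltose is on scale and conversion can be estimated. If labelling remains troublesome, HPAEC with pulsed amperometric detection avoids it altogether.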